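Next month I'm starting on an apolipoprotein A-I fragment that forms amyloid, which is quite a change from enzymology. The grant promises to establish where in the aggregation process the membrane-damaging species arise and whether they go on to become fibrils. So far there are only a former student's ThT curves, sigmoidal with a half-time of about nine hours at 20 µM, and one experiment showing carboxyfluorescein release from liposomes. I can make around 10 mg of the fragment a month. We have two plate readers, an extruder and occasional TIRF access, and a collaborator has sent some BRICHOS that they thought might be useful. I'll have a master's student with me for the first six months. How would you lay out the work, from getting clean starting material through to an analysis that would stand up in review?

I would build the project around measuring aggregation and membrane damage on the same reactions, then perturbing them with seeds and BRICHOS.

Spend the first two months on reproducibility. Dissolve the fragment in 6 M guanidinium chloride, isolate monomer by gel filtration just before use, and check its mass, watching for methionine oxidation. Use low-binding plates without shaking, if it aggregates that way, and confirm fibrils by EM. Meanwhile, your student can standardise leakage from 100 nm liposomes, with buffer and Triton controls.

In months three and four, run about eight concentrations from 5 to 50 µM in triplicate, on three preparations. At 100 µL per well, a 10 kDa fragment needs under 1 mg per series. Add reactions with roughly 1% and 30% seeds to test for secondary processes and isolate elongation, then fit competing models globally in AmyloFit.

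Over months five and six, sample ThT-free reactions through lag, growth and plateau. Have the student test whole sample, supernatant and resuspended pellet for leakage, always against fresh monomer, since apoA-I sequences can disrupt membranes without aggregating. Soluble activity rising with fibril growth suggests secondary nucleation, especially if monomer plus seeds produces much more than either alone. Activity that rises early in the lag and is reduced by seeding suggests primary nucleation. Either can peak near the half-time. Activity that follows the pellet implicates fibrils. Save TIRF for single-vesicle measurements if bulk leakage is too insensitive or suggests mixed populations.

Then bring in BRICHOS, including a chaperone-only leakage control. It suppresses secondary nucleation of Aβ42, but establish which step it affects here before interpreting any protection. It may also neutralise primary oligomers, so lost leakage alone cannot identify their origin. Compare reactions at their own half-times, and suspect neutralisation if leakage falls more than the kinetics predict. Check by adding BRICHOS to preformed aggregates, and assign origin from timing, seeding and, if available, an unrelated secondary-nucleation inhibitor.

Whether the damaging species become fibrils is the hardest promise, because their disappearance could mean conversion or dissociation. If they are mainly primary while fibrils arise mainly by secondary nucleation, they probably contribute little to fibril formation. Allow the next six months to quantify oligomers independently, for example by gel filtration with immunoassay, and fit their formation, conversion and dissociation rates. For review, treat preparations as your replicates, show the models that fail, and test one prediction on data you did not fit.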